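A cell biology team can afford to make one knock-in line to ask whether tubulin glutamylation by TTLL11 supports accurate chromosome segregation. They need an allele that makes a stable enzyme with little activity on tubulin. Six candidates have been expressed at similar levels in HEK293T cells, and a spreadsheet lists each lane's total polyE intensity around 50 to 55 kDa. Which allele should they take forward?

**1. Why might choosing the lowest total select the wrong allele?**

The total includes an unidentified substrate between α- and β-tubulin, which binding-defective TTLL11 still modifies. A useful allele can therefore look active, even after background subtraction. If that band supplied a third of the wild-type signal and stayed constant, a true activity of 10% would read as 40%. The lowest total instead favours generally inactive enzymes, including misfolded ones.

**2. What should replace the spreadsheet values?**

The team should resolve the three bands, identify α and β with specific antibodies, and measure β polyE relative to total tubulin. They should subtract the empty-vector ratio and divide by the equally corrected wild-type ratio, scoring the middle band on its own.

**3. Which pattern best supports making the line?**

Low tubulin signal with a preserved middle band suggests a working catalyst that recognises microtubules poorly, helping link any segregation defect to tubulin. Since this interpretation rests on qualitative overexpression blots, they should first test the purified candidate on microtubules, then recheck the bands in the edited cells.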